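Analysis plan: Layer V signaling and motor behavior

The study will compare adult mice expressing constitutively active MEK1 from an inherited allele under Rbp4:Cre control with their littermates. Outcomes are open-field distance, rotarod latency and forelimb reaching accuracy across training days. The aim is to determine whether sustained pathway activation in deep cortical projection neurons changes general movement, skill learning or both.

Reaching data will be collected without chronic food restriction. The driver also recombines in liver, and the resulting mutants have enlarged livers and can become fatally ill despite conventional weight limits. Hepatic recombination and liver-to-body weight ratios will be checked beforehand in a few age-matched animals.

After at least a week of home-cage sucrose pellets, two habituation days and two shaping days, all mice will complete one 5-minute session per day following a 2-4 hour fast, piloted at two hours. Food will otherwise be unrestricted. Body condition will be logged daily. Illness will halt fasting and prompt veterinary review, and deaths will prompt necropsy.

Mice with fewer than 20 shaping reaches will be excluded. Accuracy will equal successes divided by attempts. We will verify improvement in controls and compare attempts and exclusions by genotype.

Any distance deficit will be reported as reduced spontaneous activity, potentially hepatic in origin, although that link remains untested. It will be weighed against rotarod results and a second cortical driver. Attribution to layer V will await a manipulation confined to the brain.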